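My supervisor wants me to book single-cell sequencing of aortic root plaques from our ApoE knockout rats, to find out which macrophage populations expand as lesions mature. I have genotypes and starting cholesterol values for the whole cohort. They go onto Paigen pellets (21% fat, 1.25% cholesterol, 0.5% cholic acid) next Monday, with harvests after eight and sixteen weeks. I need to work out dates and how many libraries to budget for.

Those harvests need living rats. Although wild-types tolerate these pellets for months, they can kill every knockout within a fortnight, without warning and seemingly through pulmonary edema. I will hold the booking and keep the cohort on chow. If we need bigger plaques, a few knockouts will first try a milder diet for at least four weeks, with twice-daily breathing checks and lipids at baseline, day five and weekly. Steeply climbing lipids mean withdrawal, and labored breathing means euthanasia. Reports from other labs are mixed, so I must check survival in our line.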